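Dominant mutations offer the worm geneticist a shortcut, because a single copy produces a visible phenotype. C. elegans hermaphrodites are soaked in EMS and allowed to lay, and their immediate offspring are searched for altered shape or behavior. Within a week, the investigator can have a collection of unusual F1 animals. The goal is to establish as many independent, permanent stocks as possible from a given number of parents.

Custom favors late L4 or young adult parents, but their mutant-looking offspring may not breed true. EMS lesions become mutations after a variable number of divisions, so late exposure probably creates mosaic embryos. Expect most candidates from adults to fail. The loss with L4s is smaller and less certain.

Instead, expose synchronized larvae at about L2, when they are a third of adult length and lack a vulval crescent. Mutations can then become fixed as the parental germline divides. Jackpots of identical siblings usually amount to only a handful. Verify each candidate by inspecting its F2.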